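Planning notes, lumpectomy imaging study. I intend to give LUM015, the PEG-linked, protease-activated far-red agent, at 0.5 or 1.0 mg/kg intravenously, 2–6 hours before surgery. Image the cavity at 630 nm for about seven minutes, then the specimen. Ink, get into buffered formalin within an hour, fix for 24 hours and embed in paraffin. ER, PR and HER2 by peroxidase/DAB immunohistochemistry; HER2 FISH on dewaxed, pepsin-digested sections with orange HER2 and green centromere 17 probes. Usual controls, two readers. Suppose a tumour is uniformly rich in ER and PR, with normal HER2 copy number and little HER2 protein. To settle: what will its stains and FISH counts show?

Let's follow the agent into the pathology lab and ask whether leftover fluorescence could confuse a readout. DAB is a brown deposit read in brightfield, and trace far-red dye contributes neither appreciable colour nor peroxidase activity. For FISH, we first take the tissue through formalin, alcohols, clearing, dewaxing, pepsin and washes, which should remove much of the agent. Any surviving Cy5 absorbs near 650 nm and emits near 670 nm, so the orange and green filter sets largely reject it. To change our counts, it would have to form discrete nuclear spots or drown out bright probe signals, and diffuse residue is unlikely to do either.

Could the imaging damage the targets? LUM015 is a substrate for proteases already present, so we aren't adding an enzyme that digests receptors. Seven minutes of red imaging light should cause negligible heating or photochemical damage, and that exposure is to the cavity after the tumour is out. Specimen imaging adds some delay, but we still reach formalin within an hour and fix for 24 hours, which suits all three markers.

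We should therefore see strong, diffuse brown nuclear staining for ER and PR in nearly all tumour cells, and absent or faint, incomplete HER2 membrane staining, scored 0 or 1+. FISH should show about two orange and two green signals per nucleus, slightly fewer where sectioning cuts nuclei, with a ratio near 1. We would report ER-positive, PR-positive, HER2-negative and non-amplified at either dose, across the planned dosing window.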